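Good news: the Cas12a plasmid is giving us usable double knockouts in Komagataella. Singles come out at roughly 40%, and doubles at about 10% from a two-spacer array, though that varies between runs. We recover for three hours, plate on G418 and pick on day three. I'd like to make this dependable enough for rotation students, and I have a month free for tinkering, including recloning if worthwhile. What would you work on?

I'd work on giving the cells longer to edit before you pick. Two independent 40% events predict about 16% doubles, so your 10% suggests that the array is working reasonably and that improving each single edit will pay most.

First, split one transformation between your current protocol and an extra 24 to 48 hours in liquid G418 before plating. Also try restreaking primary colonies once on G418. Genotype about 24 colonies per condition at both loci, and repeat on three days. Liquid outgrowth produces siblings and can enrich fitter unedited cells, so take independent mutants from separate cultures.

Meanwhile, test two or three new guides for the weaker target and reclone the array with the best. Two singles at 70% would give roughly half doubles. If a guide works alone but poorly in the array, swap the spacer order and check that a direct repeat follows the last spacer. I'd change promoters only if every guide stays mediocre, and use sequential knockouts for stubborn pairs.

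If your Cas12a is MAD7 with an SV40 nuclear localization signal, also try replacing that signal with the one from K. phaffii Set7, which usually edits much better with human-codon MAD7. The benefit depends on the exact coding sequence and may not extend to other Cas12a enzymes, so compare both plasmids with one guide before switching.

For the students, freeze one batch of competent cells, prepare one verified plasmid stock, fix the DNA amount and G418 concentration, and include an ADE2 guide as a visible control. Have them purify, cure the plasmid and then confirm both loci. Even at 10%, screening 30 colonies gives about a 95% chance of a double.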